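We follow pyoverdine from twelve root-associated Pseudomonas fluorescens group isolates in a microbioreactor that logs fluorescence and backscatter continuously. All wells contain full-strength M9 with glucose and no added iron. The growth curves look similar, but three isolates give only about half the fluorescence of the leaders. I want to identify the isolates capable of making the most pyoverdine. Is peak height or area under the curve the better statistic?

Use the peak, but take it across several carbon sources. A pseudomonad can make around twice as much pyoverdine on succinate as on glucose while growing equally well. That is as large as your gap, and matching growth curves do not rule it out. Strains differ in their preferences, so succinate alone would not settle the matter either.

Wash the precultures three times in saline and split each between wells with 20 mM glucose and wells with succinate (30 mM supplies equal carbon). Use spare wells for another substrate, such as 5 mM benzoate. Leave out added iron and follow production long enough to see late peaks, with samples on days 3, 5, and 9.

Pyoverdine fluorescence depends on pH, which these substrates shift differently. Dilute the cleared samples into one common buffer until the response is linear, subtract matching medium blanks, and multiply by the dilution factor. Then rank the isolates by their highest corrected value on any substrate.

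Keep your full-strength M9, since cutting phosphate can reduce both buffering and production.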